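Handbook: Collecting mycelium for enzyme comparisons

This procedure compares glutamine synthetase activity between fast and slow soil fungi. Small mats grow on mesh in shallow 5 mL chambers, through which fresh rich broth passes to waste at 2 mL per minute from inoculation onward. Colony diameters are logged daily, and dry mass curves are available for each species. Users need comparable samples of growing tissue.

The pump supplies a chamber volume of fresh broth every few minutes. In closed dishes, mats can exhaust free amino acids while still growing, so harvests there must follow spent broth assays. Continuous replacement removes that cause, and size is a suitable guide here.

1. Harvest each species at the same small diameter during active growth, so that colony development is comparable.
2. Rinse, blot and freeze the mats promptly, to remove broth and preserve the enzyme.
3. Compare activity per milligram of protein across independent chambers, because tissue yields vary.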